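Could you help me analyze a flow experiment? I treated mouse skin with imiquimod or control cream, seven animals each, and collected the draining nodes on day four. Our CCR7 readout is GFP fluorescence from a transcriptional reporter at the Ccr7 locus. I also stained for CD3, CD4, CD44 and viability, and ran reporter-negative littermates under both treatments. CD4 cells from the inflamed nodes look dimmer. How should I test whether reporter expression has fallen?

Chemokine bound to CCR7 can reduce antibody staining, particularly with CCL19 and clone 4B12, so inflamed nodes can yield misleadingly dim cells. Results vary across labs, and antibody users should check by cold ligand loading and paired acid and mock washes. Your signal comes from GFP, however, with no CCR7 antibody for ligand to obstruct. You can analyze the files as they are.

Gate live, single CD3-positive CD4 cells, then separate CD44-low and CD44-high populations so that a change in composition does not pass for a change within cells. For each mouse and subset, take the GFP median and subtract the corresponding median from reporter-negative littermates given the same cream.

Plot one point per animal and compare treatments with Welch's t-test, reporting the difference and its confidence interval. Adjust for testing two subsets.

A lower value supports reduced Ccr7 reporter expression. Describe it in those terms, bearing in mind that GFP turns over slowly and can lag behind transcription.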